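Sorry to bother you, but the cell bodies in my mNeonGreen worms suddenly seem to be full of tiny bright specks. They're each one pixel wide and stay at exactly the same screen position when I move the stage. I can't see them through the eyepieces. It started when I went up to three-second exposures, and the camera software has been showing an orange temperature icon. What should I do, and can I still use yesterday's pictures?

Those are hot pixels on the camera, and your worms are fine. Anything that stays put when the stage moves isn't in the sample. Some pixels accumulate charge even in darkness, which gets worse with long exposures and a warm sensor, and the orange icon probably means the camera isn't reaching its cooling target.

To confirm, take a three-second image with no light reaching the camera, and you should see the same specks. Before changing anything, save 10 to 20 of these dark frames at yesterday's exposure, gain and binning.

Then check that cooling is switched on, the fan is running, the vents are clear and any water cooler is working. Restart the camera and allow 15 minutes for the temperature to settle. If the icon stays orange, tell whoever looks after the microscope. Meanwhile, try exposures of 500 ms or less, with more excitation light or 2 × 2 binning.

Yesterday's pictures are very likely usable. Keep the originals, take the median of your dark frames and subtract it from copies. If the temperature has changed and specks remain, use the dark frames to mask those pixels, or use Remove Outliers in Fiji with a radius of 1 for display. Treat all images alike and note the correction in your methods. I would retake any intended for counting tiny puncta or measuring faint signals.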